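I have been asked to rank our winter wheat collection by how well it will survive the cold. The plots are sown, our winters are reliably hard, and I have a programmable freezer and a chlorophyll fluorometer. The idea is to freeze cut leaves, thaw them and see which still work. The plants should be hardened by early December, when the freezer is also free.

December is too soon, because freshly hardened leaves predict survival poorly. I'll collect undamaged leaves in late winter, after weeks of natural frost but before growth resumes.

After freezing and thawing, I'll calculate trapping, TR = Fo(1 − Fo/Fm), electron transport, TR(1 − VJ), and reaction-center density, TR × VJ/Mo. VJ is relative variable fluorescence at 2 ms, and Mo is the normalized initial slope.

Across accession means, all three should correlate negatively with dissipation, Fo − TR. Otherwise, I'll resample later. That check is provisional, so important selections still get regrowth tests.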